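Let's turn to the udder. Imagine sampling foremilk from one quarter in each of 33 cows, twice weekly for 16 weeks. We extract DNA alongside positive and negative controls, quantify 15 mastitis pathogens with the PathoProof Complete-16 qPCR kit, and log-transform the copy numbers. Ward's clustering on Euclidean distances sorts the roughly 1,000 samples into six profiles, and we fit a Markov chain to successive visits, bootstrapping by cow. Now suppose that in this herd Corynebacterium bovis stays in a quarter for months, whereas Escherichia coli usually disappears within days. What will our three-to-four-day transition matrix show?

I'll start by setting the sampling interval beside the two lifetimes. If C. bovis stays for roughly 90 days, its chance of remaining over 3.5 days is about 96%. If E. coli lasts two or three days on average, the same calculation gives roughly 15–30%. With 33 quarters and 32 visits, I have about 1,000 transitions in which to see that large contrast.

My first concern is that the states are clusters, so their stability need not match that of any organism. A quarter carrying both species might stay in the C. bovis profile while E. coli comes and goes, or briefly switch profile without losing C. bovis. On a log scale, though, presence versus absence usually spans several units, and Ward's method should separate common, strong signals well. To erase the contrast, mixed infections or flicker around the detection limit would have to reassign C. bovis quarters at more than half their visits. That seems unlikely for a persistent teat canal coloniser sampled in foremilk.

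I also wonder whether E. coli comes and goes too quickly to be seen. Some episodes will fall between visits, and most of those caught will appear only once. That limits what I can say about their number and exact duration, but still registers as transience. If detections are very rare, E. coli may not get its own profile, which the cluster compositions will show.

I therefore expect a high self-transition probability for the C. bovis profile, roughly 0.8–0.95 after some reassignment, and a low one for an E. coli profile, roughly 0.1–0.3 with a wider bootstrap interval. Most exits from the latter should lead to the largely negative profile or the quarter's previous resident profile. The matrix should show the real contrast between persistence and rapid clearance.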